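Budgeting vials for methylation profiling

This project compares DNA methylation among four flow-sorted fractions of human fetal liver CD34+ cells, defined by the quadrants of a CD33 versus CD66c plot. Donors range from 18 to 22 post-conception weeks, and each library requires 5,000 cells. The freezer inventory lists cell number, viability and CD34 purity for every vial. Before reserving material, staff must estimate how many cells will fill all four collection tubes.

1. Measure all four quadrants in a small aliquot from each donor, and budget for the rarest. Marrow experience suggests plentiful double negatives, but CD66c and CD33 each stain a large part of this fetal population, possibly most of it. The double-negative tube may fill last.

2. Define those quadrants with Fc-blocked fetal fluorescence-minus-one controls. Placing boundaries above the densest cloud could misclassify positive cells.

3. Read joint frequencies directly, because multiplying single-marker percentages fails when expression is correlated.

4. Calculate input as required cells / (quadrant frequency × viability × CD34 purity × recovery), which allows for handling losses. For illustration, 5,000 / (0.05 × 0.8 × 0.9 × 0.5) is roughly 280,000 cells. Substitute your own values, since the available evidence is only qualitative.

5. Include CD38, CD45RA, CD90 and CD49f, and record where phenotypic stem cells fall. They may occupy positive quadrants, so do not pre-deplete with either marker unless their loss is negligible.

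6. Name libraries by surface phenotype, because calling a fraction committed requires functional testing.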